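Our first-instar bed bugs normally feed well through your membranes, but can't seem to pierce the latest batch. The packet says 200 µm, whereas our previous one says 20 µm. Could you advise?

The thickness is almost certainly the problem. If the labels are right, the new membrane is ten times thicker than your previous one, and 200 µm is likely to be too much for first instars to feed through. Please go back to 20 µm for them, as longer sessions or warmer blood are unlikely to help.

Send us photographs of both packets, with the lot and order numbers, so that we can establish whether this was an ordering, packing or labelling difference and sort out the right material. If you have a micrometer, measure a dry piece of each, although a tenfold difference should be obvious between your fingers.

In the meantime, there are a few ways to keep the nymphs fed:

- Save any remaining 20 µm membrane for the youngest stages. Test the thicker batch on a few adults before relying on it for older bugs, since they may struggle too.
- If you have run out, stretch Parafilm M in both directions until it is thin and translucent. Check the filled feeder over tissue for a few minutes, because small nymphs easily drown in leaked blood.
- Offer your usual blood at about 37°C for 20 to 30 minutes in dim light. Make sure the container mesh sits flat against the membrane and the paper inside reaches the mesh, so that the nymphs can climb up and reach the blood.

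To confirm the cause, offer the same blood to about 20 nymphs on the new membrane and 20 on the old one or Parafilm. Fed nymphs are swollen and bright red, so they are easy to count. If both groups refuse, check the temperature at the membrane surface, try fresh blood, and make sure the nymphs are at least a few days past hatching.

Offer the ones that missed their meal another feed in the next day or two, as first instars tolerate starvation less well than older bugs.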